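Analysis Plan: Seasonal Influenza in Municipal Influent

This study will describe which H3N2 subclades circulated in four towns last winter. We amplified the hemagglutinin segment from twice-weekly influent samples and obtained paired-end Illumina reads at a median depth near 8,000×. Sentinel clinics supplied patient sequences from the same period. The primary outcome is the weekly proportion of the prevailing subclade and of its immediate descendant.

Proportions will be estimated for haplotypes and subsequently aggregated. We will not rely on single subclade barcodes, because circulating viruses accumulate additional substitutions, sometimes the same ones in adjacent subclades. The resulting misassignment would remain at our depth and would not appear in bootstrap intervals.

We will assemble a subclade-labeled, mutation-annotated hemagglutinin tree from all available sequences through that winter, with ancestral nodes retained. Using this tree, the segment reference and primer locations, WEPP will select candidates from read placements and fit them to observed allele frequencies. Pruning and addition of neighbors within two mutations will continue until stable, up to ten rounds. Fitted proportions will then be summed into three exclusive categories: descendant, remaining parent and other.

One segment offers relatively few distinguishing sites, so categories sharing indistinguishable haplotypes will be merged. Accuracy for this target is uncertain and may suffer where the tree misses local diversity. We will assess it using simulated mixtures of patient sequences at known ratios, and by comparison with sentinel proportions, permitting an offset of about one week.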